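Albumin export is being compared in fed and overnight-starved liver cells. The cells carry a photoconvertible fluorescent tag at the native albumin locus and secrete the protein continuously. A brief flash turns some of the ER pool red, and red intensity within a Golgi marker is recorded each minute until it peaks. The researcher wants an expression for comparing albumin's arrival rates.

When cargo awaits a chemical trigger, arrival time equals release time plus transport time. Starvation might alter either, which calls for independent release systems and an untriggered cargo. This albumin is already moving and light merely marks it, so ordinary fitting applies.

Assume the marked ER pool E empties as dE/dt = −kE. Neglecting Golgi exit during the rise, Golgi intensity follows (G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt). Setting this to one half gives the apparent half-time, ln(2)/k. Fit each cell, check the residuals and report albumin's starved-to-fed ratio with a confidence interval.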